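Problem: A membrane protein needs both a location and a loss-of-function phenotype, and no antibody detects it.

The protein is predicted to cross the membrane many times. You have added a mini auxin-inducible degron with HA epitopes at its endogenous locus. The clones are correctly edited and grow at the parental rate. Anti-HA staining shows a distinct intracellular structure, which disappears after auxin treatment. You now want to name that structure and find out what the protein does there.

Naming the organelle from these images could place the protein in a compartment that it normally only passes through. A degron cassette of roughly 11 kDa may leave most of a multipass protein in the endoplasmic reticulum (ER) or Golgi, even at a terminus that accepts small tags. Growth can stay normal if a little protein arrives, and loss of staining with auxin only confirms that you imaged the fusion. More clones, or fractionation of this line, would repeat any error.

1. Make a separate endogenous knock-in carrying only the epitope, about 1–4 kDa. This is the essential step. Keep the same parental cells, guide, homology arms, linker and untranslated region.
2. Assign the organelle in that line by co-staining with compartment markers at several cell-cycle stages.
3. Image untreated degron cells alongside it, including ER and Golgi markers. For each cell, subtract background and divide the signal within each marker mask by the total. Judge differences between lines against variation among clones. Take longer exposures to find faint pools.
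4. Blot the lines together. After allowing for tag mass, changed proportions of full-length and shorter forms suggest altered processing.
5. If the lines disagree, provisionally trust the small tag. Check it with another tag position or mass spectrometry of fractionated untagged cells, especially if it also marks the ER or Golgi.
6. Keep even a misplaced fusion for depletion if untreated cells behave normally, degradation is efficient and a degron-free copy rescues. Confirm the phenotype by independent knockdown. Otherwise, move the degron or change systems.
7. Include untreated degron cells and auxin-treated parental cells in molecular assays.

The evidence for this problem is narrow. Its frequency is unknown, and tag size is not the proven cause, so let step 3 decide for your protein. One line is enough if the fusion matches an independently established location.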